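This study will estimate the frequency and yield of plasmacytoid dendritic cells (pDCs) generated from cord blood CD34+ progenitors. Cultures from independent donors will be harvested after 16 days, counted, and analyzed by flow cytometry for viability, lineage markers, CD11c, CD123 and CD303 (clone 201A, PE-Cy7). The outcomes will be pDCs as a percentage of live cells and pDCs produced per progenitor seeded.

Blocking conditions will be fixed before either outcome is calculated. The conventional CD123+ CD303+ gate overestimates pDCs in this system, because CD303 signal on incompletely blocked CD123-intermediate cells is predominantly nonspecific. Fluorescence-minus-one controls contain no CD303 antibody and will not be taken as evidence of specificity.

One sample will be distributed across five conditions: no blocking, the laboratory's existing block, human IgG, TruStain FcX, and IgG combined with TruStain. The combination is the intended working condition, as it virtually eliminates the intermediate signal and leaves CD303 on CD123-high cells intact.

Combined blocking will use 2.5 µL of each reagent in a 50 µL total volume for 15 minutes at room temperature, followed directly by staining with no wash. The IgG will be titrated to allow for variation among stocks.

Live, lineage-negative, CD11c-negative cells will be divided into CD123-negative, intermediate and high populations. CD303 intensity and percentage positive will be compared across conditions within each. A selective loss will mean that CD303 declines on intermediate cells and is maintained on high cells.

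Persistent intermediate staining will prompt a further test with IgG plus True-Stain Monocyte Blocker. It will not be accepted as real until CLEC4C mRNA has been checked in sorted cells.

Following a selective loss, the initial counting rule will admit only CD123-high cells that retain CD303. The report will state that this rule lacks validation and omits a small number of TLR9-responsive cells and probable precursors. Frequency will be gated pDCs divided by live cells. Yield will be that fraction multiplied by the viable harvest and divided by the progenitors seeded.

Wherever selective loss is seen, the block producing it will be adopted for all study samples, and cells that lose their signal will be recorded as CD303-negative.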